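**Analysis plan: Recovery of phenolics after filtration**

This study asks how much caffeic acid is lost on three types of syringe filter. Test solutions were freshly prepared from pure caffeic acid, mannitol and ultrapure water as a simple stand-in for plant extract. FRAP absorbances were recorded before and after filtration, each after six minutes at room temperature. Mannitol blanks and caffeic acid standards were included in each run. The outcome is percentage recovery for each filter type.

These absorbances arise as caffeic acid reduces iron(III) to iron(II), which forms a colored complex. In real extracts, small thiols such as cysteine can inflate a phenol's response twofold or more, requiring mercury(II) masking for phenolics or CUPRAC for totals. Our fully defined solutions contain no thiol, so the standard analysis applies.

We will subtract the blank, convert readings with the caffeic acid curve and calculate recovery as 100 × filtered concentration/unfiltered concentration. We will report the mean and standard deviation for each filter type.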